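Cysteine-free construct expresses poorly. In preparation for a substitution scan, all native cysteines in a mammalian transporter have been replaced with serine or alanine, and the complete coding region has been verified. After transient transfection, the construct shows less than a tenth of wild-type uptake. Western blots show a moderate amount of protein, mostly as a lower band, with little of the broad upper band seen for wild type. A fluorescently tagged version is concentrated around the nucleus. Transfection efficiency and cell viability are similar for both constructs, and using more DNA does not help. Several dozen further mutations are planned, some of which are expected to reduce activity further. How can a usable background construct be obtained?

Put back the few cysteines the protein needs for folding, starting with any conserved extracellular pair. The lower band and perinuclear fluorescence suggest an immature protein retained in the ER, and a lost disulfide is the likeliest cause. Disulfide-bonded cysteines generally don't react with MTS reagents or maleimides, so restoring them should cost you little. Restore both partners together. Endo H sensitivity of the lower band will confirm that it is immature.

The next possibility is that one or two buried positions tolerate their replacements badly, particularly serine within a helix. Align homologs and try the residue found naturally at each position, or alanine or valine. To locate the culprits, swap wild-type segments into the cysteine-free construct in thirds, then revert individual sites within whichever segment rescues. Make these alongside the disulfide revertant to save a round. If several segments each help a little, the damage is cumulative and you will need to combine reversions.

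Compare candidates with wild type by uptake and the proportion of upper band, then confirm the best by surface biotinylation. With dozens of mutations to come, I'd aim for at least half of wild-type uptake and a similar Km. Test that candidate with your labeling reagent at the highest planned dose, under every intended condition, including substrate and permeabilization. It only needs to be unreactive in your assay, so buried cysteines can stay.

If rescue takes too many reversions, start again from wild type and remove only the cysteines responsible for reagent sensitivity. This often takes just a few changes and is the route I'd run in parallel if time is short, although a biotin labeling readout may need more removed than a functional one.

Growing cells at 28 to 30 °C for the last day or two, or adding 2 to 5 mM 4-phenylbutyrate, may help weak mutants later, but I wouldn't base the whole scan on a background that depends on either.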